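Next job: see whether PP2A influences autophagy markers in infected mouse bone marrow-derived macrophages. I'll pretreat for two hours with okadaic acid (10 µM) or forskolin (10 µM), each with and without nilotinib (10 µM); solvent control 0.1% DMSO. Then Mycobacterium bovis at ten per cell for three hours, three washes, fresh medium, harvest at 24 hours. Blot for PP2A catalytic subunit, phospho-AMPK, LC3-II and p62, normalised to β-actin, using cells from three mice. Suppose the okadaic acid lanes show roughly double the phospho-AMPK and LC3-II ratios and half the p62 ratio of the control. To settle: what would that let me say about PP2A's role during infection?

I need to look at the dose first. Okadaic acid is usually used at roughly 10 to 100 nM to favour PP2A inhibition in cells, so 10 µM is at least a hundred times higher. I would expect PP1 inhibition too, with widespread rounding, detachment and death. Washing is unlikely to rescue cells after two to five hours with such a tightly binding inhibitor, and will remove the loosened ones. Forskolin at 10 µM and 0.1% DMSO are ordinary exposures and worry me little.

Could injury produce my pattern? Energy failure raises phospho-AMPK, damaged cells accumulate LC3-II, and p62 can fall through proteolysis or reduced synthesis. Twofold changes are easily within reach. Actin normalisation cannot correct for sampling a dying remnant, and total PP2A catalytic subunit does not report activity.

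I could therefore say nothing specific about PP2A's role during infection, because these lanes most likely reflect toxicity and broad phosphatase inhibition. I would titrate okadaic acid over roughly 1 to 100 nM, measuring PP2A activity, cell retention and viability at 24 hours, and confirm with PP2Ac knockdown. Uninfected wells would show whether the effect depends on infection, and bafilomycin would test whether autophagic flux changes.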